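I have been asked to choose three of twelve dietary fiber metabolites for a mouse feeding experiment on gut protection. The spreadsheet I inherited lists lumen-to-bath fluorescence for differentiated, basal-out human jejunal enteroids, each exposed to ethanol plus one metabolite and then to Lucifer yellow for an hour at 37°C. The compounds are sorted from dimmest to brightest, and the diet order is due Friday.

That ranking could select the worst protectors. Healthy enteroids like these can concentrate the dye, probably through apical BCRP, so dimness could reflect leakage or inhibited pumping. Before ordering, I need retention data. I'll preload with 100 µM dye for about 30 minutes at 37°C, then track the lumen-to-bath ratio for 90 minutes, dividing by its post-loading value. Protected enteroids should load, hold steady, and dim once excess EDTA opens their junctions. Those that never load remain unresolved. Other labs' findings vary, so I'll first confirm this behavior in our untreated controls.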